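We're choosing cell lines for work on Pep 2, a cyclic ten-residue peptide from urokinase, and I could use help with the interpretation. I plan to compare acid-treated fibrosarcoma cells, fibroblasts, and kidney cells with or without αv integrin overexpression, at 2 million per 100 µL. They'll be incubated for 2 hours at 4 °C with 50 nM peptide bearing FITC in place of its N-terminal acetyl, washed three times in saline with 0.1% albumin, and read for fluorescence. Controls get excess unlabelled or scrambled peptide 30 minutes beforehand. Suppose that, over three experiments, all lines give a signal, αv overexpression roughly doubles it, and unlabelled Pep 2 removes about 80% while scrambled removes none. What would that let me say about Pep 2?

At 4 °C internalisation is largely suppressed, so fluorescence remaining after washing mainly reports surface binding, and the acid treatment helps clear endogenous ligands beforehand. Competition then identifies how much of that signal comes from a limited number of sites that recognise the peptide.

Fluorescein is a sizeable addition to ten residues, and it would mislead you if it redirected the probe to sites that Pep 2 itself does not bind. Your controls address this directly. Unlabelled Pep 2 removes about 80% of the signal while scrambled peptide removes none, so the unmodified peptide competes for the same sites in a sequence-dependent way. The label might shift affinity somewhat, but you are not measuring an affinity constant.

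You could say that Pep 2 binds specifically to the surface of all the lines tested, with about 20% of the signal being non-displaceable background. The doubling on overexpression shows that binding increases with αv expression, consistent with an αv integrin being a binding site. The matched kidney cells with and without overexpression are your most useful pair for pursuing that.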